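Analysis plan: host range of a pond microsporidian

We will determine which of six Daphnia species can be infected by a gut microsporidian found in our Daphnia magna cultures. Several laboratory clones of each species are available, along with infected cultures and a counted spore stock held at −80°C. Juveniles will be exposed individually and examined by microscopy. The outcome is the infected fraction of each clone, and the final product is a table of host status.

Most investigators would thaw the same stock for every exposure and confirm that it infects D. magna. However, stored spores may still infect a permissive host after losing the ability to infect a marginal one. We will therefore base every negative call on spores that have never been frozen.

1. We will maintain the parasite in live hosts and schedule juveniles for purification day.
2. We will purify the spores, filter out host material, count them and expose animals that day. Spores may wait briefly on ice, but we will assume no safe storage period.
3. Each preparation will be divided among all species at equal doses, with D. magna and spore-free controls. We will include at least two clones per species and an additional higher dose.
4. We will run three rounds, each from a new preparation. Any staggered group will receive its own fresh spores and controls.
5. We will score developing stages and spores when infection is normally clear in D. magna, then examine further animals from negative groups later.
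6. We will record spore age, storage history, and infected and total counts.

Positives from frozen stock will be accepted, while its negatives will be repeated fresh. Species infected only by fresh spores will be classed as weakly susceptible. Remaining negatives will read "no infection detected under these conditions," with an approximate 95% upper bound of 3/n for n animals. That bound applies only to the inoculum used.

Evidence for the storage effect is slight and comes from nematodes, so this design is precautionary. Before relying on frozen stock in later surveys, we will test one preparation fresh and after the intended storage time, at identical doses in identical clones. The least susceptible host that fresh spores infect will be included and will become our sensitivity control.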